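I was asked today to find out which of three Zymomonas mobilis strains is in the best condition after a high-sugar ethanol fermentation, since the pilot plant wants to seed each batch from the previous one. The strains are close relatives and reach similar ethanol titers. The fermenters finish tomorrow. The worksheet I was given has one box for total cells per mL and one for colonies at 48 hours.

One box for colonies won't be enough. These cells have been sitting in their own ethanol, and stressed survivors may restart after very uneven delays. If one strain takes longer, a 48-hour reading will score its late starters as dead, even if it is really the best survivor. Being close relatives doesn't ensure that they recover together.

I'll add a column for each day. I'll plate several dilutions from independent cultures on nonselective agar, alongside an unstressed culture and blanks, and guard against drying. Each day I'll mark what has appeared, until no strain has added a colony for two days. I'm booking a week, since product-stressed cells can need about five days. That estimate is borrowed from scant E. coli evidence, so I'll extend it if numbers are still rising.

Survival will be final CFU/mL over total cells/mL, using plates with roughly 30–300 colonies. The plant will care about restart speed too, so I'll report time to plateau as its own result. Comparing 48-hour-to-final ratios across strains will show whether the old worksheet was fair.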